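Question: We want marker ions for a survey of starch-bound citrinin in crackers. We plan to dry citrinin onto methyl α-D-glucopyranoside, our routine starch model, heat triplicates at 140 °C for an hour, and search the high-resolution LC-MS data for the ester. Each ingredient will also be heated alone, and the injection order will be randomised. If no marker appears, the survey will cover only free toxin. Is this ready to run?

Best answer: Most people would worry about browning products posing as conjugates, but heating each ingredient alone gives you the blanks for that.

My concern is that a simplified substitute gets to decide what you look for in the real material. Sharing a functional group doesn't guarantee the same balance of competing reactions, so a product can be missing from a model and still form in the thing modelled.

Your substitute is methyl glucoside, and with citrinin it does mislead. For unknown reasons, it consumes the toxin while giving at most traces of identifiable conjugates, although starch yields them. You would probably find no marker and drop bound citrinin from the survey without good grounds.

Use starch itself. Mix 100 mg soluble starch with 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile), evaporate overnight, and heat uncapped as planned, with starch-only and citrinin-only controls. Add 2 mL water and 100 µL heat-stable α-amylase, and hold at 95 °C for 30 minutes. Cool, add 200 µL supernatant to 800 µL acetonitrile, centrifuge, and dilute to 40% acetonitrile.

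Change the search too, because the intact ester is barely seen. Your candidate markers have lost both water and CO₂: in positive mode, look for m/z 369.154 with one glucose attached and 531.207 with two. Develop the cracker assay around 369.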